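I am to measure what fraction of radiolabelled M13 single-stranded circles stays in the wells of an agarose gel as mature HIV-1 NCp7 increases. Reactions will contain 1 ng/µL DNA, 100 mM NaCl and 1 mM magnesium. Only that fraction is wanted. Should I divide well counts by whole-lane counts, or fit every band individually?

A bridging protein on a roomy coil makes me think about band order, since a collapsed molecule can slip through a gel faster than a bare one. Near saturation, NCp7 should do this to my dilute circles, independently of whether they later aggregate. That would mislead me if I were identifying unbound DNA by its position.

But I only need to distinguish DNA that stays in the well from DNA that leaves it. A compact circle has left, wherever it ends up, and carries the same label. Fitting bands would merely subdivide the same total. I will draw one box around the well and another around the entire lane, including the well, subtract background, and divide.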